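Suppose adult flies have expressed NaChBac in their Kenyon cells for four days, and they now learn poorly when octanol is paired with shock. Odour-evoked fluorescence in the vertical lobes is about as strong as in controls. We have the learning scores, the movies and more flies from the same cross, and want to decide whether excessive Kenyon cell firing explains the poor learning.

As a rough model, write the lobe signal as C = g(aN + bP). Here N counts spikes, P represents slow depolarisation, a and b convert each into calcium entry, and g is local gain. Rearranging gives N = (C/g − bP)/a.

Equal C therefore guarantees equal N only if the other terms stay fixed. But NaChBac adds plateaus, and days of expression probably raise g. That mechanism is inferred, yet it explains how C can be normal with N near zero.

We must therefore measure N directly under known input. On day four, patch about ten somata in vivo per group, using identically induced, channel-free controls. From −60 mV, apply one-second currents I from −40 to +100 pA at 10 pA intervals, ensuring that controls fire. Count narrow spikes only, since plateaus beyond 100 ms belong to P.

Now calculate D(I) = mean N(NaChBac) − mean N(control). Positive D indicates increased excitability. Negative D indicates suppression, so hyperexcitability cannot explain the learning.

Without electrodes, image the somata, where calcium does not show this recovery. Average ΔF/F over all cells, because thresholding discards the silenced ones.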